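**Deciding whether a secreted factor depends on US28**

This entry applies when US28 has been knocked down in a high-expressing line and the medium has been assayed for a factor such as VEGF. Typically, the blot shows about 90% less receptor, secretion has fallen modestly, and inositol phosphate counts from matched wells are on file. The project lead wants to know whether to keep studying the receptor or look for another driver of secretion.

Dismissing US28 now could discard the true driver, because a tenth of the protein can sustain roughly half the signaling.

1. Calculate the remaining inositol phosphate signal after subtracting receptor-negative background from both knockdown and control, because "half" is only a rough guide.
2. Compare secretion with that fraction, because protein loss exaggerates how much activity you removed.
3. Assay signaling even when the band disappears, because trace receptor can remain strongly active.
4. Test secretion in a knockout before abandoning the receptor, because that removes its activity entirely.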